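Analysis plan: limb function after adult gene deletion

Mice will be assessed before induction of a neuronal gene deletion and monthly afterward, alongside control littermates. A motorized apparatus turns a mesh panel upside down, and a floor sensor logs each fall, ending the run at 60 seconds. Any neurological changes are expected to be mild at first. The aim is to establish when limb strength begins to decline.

Sensor times alone will not define onset. A declining mouse can keep its score by moving less, hooking its hind paws through the mesh and anchoring its tail. A flat trajectory, however precisely estimated, could therefore accompany a large loss of strength. We will film every run and score movement time, hooking and tail wrapping.

Each visit will also include three trials on a metal rod, 3 mm thick and about 90 cm long, held between posts roughly 60 cm above padding. We will record time to fall, lifting of the hind paws and travel. Reaching a post or lasting 60 seconds will count as success and be censored at 60 seconds, so that fast escapes never appear as short hangs.

Groups will be compared by visit and trial, since only controls may improve with practice. Because support for this approach comes from a single line, we will confirm that most practiced controls succeed and that times agree with the recordings.

A persistent rod deficit will mark the onset of impairment in strength, coordination or trunk control. Visits with only unchanged mesh times will be reported as leaving strength undetermined.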